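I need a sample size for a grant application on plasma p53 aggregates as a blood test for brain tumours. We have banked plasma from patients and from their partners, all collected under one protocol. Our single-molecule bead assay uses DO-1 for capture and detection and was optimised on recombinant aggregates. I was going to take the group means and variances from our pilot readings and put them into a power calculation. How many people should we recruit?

Repeat the pilot before calculating, because your antibody pair is likely to understate the effect. It gives high readings in controls too, probably because native p53 dimers and tetramers offer several DO-1 sites.

Retest at least ten patients and ten partners on DO-1 beads, comparing your detector with biotinylated PAb240, whose site appears on unfolding. Select for group separation and near-blank controls, since recombinant signal strength points to the wrong detector. Base recruitment on the winning pair's effect size and variance, allowing a generous margin because a small pilot used for selection tends to be optimistic.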